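A generous protein reading from isolated fat cells seems to promise plenty of cellular material. Much of it may be albumin from the isolation buffers, which persists through washing and registers like any other protein. The cells themselves contain little, and an unselective measurement misleads most when its target is scarce.

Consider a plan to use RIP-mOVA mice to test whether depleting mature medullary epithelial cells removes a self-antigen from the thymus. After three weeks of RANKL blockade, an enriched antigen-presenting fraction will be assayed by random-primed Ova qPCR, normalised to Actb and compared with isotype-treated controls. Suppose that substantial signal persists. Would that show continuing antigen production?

This design also reads an inclusive signal just when the target should be scarcest, so other contributors could dominate. Ova message is the counterpart of cellular protein, and any antisense RNA, amplified identically, is the albumin. A successful depletion could then be judged a failure. Because this extra material would arise inside the cells, changing buffers cannot help.

Persistence alone would not establish production. RIP-mOVA thymus gives Ova signal in dendritic cells and other antigen-presenting subsets, possibly from antisense. Confinement to mature medullary epithelium holds for RIP-OVAhi and cannot be borrowed through a shared promoter.

Sort the populations from both groups and measure each strand, priming sense with the reverse primer and antisense with the forward primer. Subtract a no-primer background, compare sense copies using standard curves, and verify any surviving source by in situ hybridisation with cell markers.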